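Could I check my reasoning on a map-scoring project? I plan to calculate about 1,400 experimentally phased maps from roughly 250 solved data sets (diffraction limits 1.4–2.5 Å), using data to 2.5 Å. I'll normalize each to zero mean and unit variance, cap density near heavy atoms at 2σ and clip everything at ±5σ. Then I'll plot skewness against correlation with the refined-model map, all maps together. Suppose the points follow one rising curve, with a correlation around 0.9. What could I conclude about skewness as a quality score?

You could conclude that skewness is a good predictor of experimental map quality at 2.5 Å, and that one calibration serves across the range of crystals you sampled. Since it needs no model, you could use it to rank heavy-atom solutions and estimate map correlation before building anything.

That makes physical sense. A well-phased protein map has strong positive peaks at the atoms and no comparable negative holes, so its histogram has a positive tail. Phase errors add roughly symmetric noise, pulling skewness towards zero. Your normalization removes differences in scale, while the capping and clipping stop heavy-atom peaks or a few extreme points from dominating the third moment.

I did wonder about pooling crystals that diffract to 1.4 Å with ones that stop at 2.5 Å. If the better crystals gave both sharper maps and better phases, some of the trend could reflect resolution. But you are calculating every map at 2.5 Å, so the extra reflections never enter. What remains is mainly a difference in overall B factor, which can shift skewness somewhat. To explain your curve, that shift would have to rival the effect of going from nearly random phases, with skewness near zero, to good ones, and poor phases give little skewness however well the crystal diffracts. Large shifts at equal quality would also spread the points into separate bands, whereas you are supposing a single curve. Pooling is fine here.

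A correlation of 0.9 means that a straight-line fit accounts for about 80% of the variance in quality, leaving a prediction error of roughly 0.44 times the standard deviation of your map correlations. Skewness should therefore separate poor maps from good ones reliably, although near ties may come out in either order. Fit map correlation as a function of skewness, and quote the scatter about that curve as your uncertainty.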